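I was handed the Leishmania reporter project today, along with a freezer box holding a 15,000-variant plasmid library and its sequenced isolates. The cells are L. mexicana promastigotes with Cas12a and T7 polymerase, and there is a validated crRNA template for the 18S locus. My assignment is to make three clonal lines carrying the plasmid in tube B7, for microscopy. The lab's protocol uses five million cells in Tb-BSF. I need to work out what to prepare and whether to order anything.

I will count the transfectants I need before ordering anything, and the answer is three clones of one construct. If I were integrating the entire library, I would need millions, and Tb-BSF's roughly 20-fold disadvantage would justify Lonza parasite kit cuvettes loaded with 10⁸ cells each. But only B7 is going in, so there is no diversity to preserve.

With the site cut, five million cells at around one in 2,000 should give some 2,500 transfectants. I will follow the lab's protocol, clone by dilution under selection, and verify integration by PCR.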